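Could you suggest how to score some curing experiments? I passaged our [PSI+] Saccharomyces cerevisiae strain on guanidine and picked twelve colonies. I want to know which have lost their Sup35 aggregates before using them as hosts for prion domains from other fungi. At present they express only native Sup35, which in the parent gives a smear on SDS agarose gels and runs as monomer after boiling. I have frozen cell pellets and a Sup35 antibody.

The standard reading will serve you well. It becomes unreliable with uncharacterized prion domains, whose amyloids may partly withstand boiling or enter the gel only after heating. You are following native Sup35, and you already know that its polymers migrate unheated and dissolve when boiled.

Lyse the cells and clear at 1,600 g for 10 minutes to keep aggregates in suspension. Add sample buffer to a final 1% SDS and leave the tubes at room temperature for about 7 minutes. Separate on 1.8% agarose with 0.1% SDS, then blot for Sup35. Include the parent and a known [psi-] strain. A boiled portion of the parent will show the usual collapse and mark the monomer position.

Score a colony with a high-molecular-weight smear as still carrying the prion. Score one with a clear monomer signal and no smear as cured, provided that the parent smears on the same blot. Repeat any empty lane. There is no need to search boiled portions of all twelve colonies for hidden polymers.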